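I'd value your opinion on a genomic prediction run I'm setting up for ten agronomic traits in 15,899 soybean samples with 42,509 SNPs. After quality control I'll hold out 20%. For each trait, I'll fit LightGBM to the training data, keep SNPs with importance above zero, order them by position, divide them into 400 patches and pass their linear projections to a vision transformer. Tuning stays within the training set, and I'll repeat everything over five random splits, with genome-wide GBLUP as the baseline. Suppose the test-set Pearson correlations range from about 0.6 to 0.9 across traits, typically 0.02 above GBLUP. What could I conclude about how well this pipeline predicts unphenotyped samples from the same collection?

Besides reducing the input, the LightGBM step discards markers with weak effects and those redundant with markers already chosen. This could deprive the transformer of information, but soybean has long linkage blocks, and importance above zero is a permissive threshold with about 12,700 training samples. Many discarded SNPs will have retained proxies. Ordering, patching and projection may also blur information or join markers across chromosome boundaries. Any such loss is already included in the test correlation, however, and GBLUP uses the whole marker set. A serious loss would show up as worse performance than that baseline. Because selection and tuning use only training data, they do not inflate the result.

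Random splitting also puts close relatives, and probably some nearly identical accessions, on both sides. That could substantially overstate accuracy for unrelated germplasm. Here the targets come from the same collection and will generally have such relatives too, so relatedness is legitimate predictive information, equally available to GBLUP. It would mislead only if the unphenotyped samples were concentrated in poorly represented groups, which nothing stated suggests and their genotypes can readily reveal.

Repeating the split reuses much of the same data, so the five results are not fully independent. Still, with about 3,180 test samples for a fully recorded trait, the rough standard error is 0.011 at a correlation of 0.6 and 0.003 at 0.9. That barely affects the overall accuracy claim. The 0.02 advantage is best judged by paired differences on identical test sets, where much of the sampling noise cancels.

The supported conclusion is that the pipeline should predict recorded trait values for comparable unphenotyped members of this collection with correlations of about 0.6 to 0.9, depending on the trait. It offers a small improvement over GBLUP wherever the paired advantage is consistent. That gain belongs to the whole pipeline, since the comparison does not isolate the transformer's contribution.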